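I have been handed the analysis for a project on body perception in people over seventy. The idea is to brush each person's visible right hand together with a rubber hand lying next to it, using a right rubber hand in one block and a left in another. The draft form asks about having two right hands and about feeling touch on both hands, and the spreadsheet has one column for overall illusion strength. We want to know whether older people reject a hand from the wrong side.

If I simply filled that column with an average, I could report that older people accept a wrong-sided hand when they actually reject it. In healthy adults generally, the left rubber hand lowers ownership but leaves touch on both hands highly rated. Mixing in the steady item would shrink the drop, and I might blame age for something my scoring did. So I need two columns, with ownership declared primary before we start.

The wording needs attention too. Someone could deny having two right hands just because the model is visibly a left one. The known drop goes beyond that wording, but I want our data to show it, so I will add "The rubber hand felt like my hand." I can average those two items, since both measure ownership.

Touch gets its own summary, and I will not read high values there as ownership. My main test will be a paired comparison of each person's ownership score with the right rubber hand against their score with the left.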